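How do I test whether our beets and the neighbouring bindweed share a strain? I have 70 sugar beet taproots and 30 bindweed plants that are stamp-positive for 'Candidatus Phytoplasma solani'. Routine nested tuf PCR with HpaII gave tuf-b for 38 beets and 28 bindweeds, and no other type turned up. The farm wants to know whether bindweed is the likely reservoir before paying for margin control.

Rerun your 32 untyped beets with fusAF1/tufBR1 followed by semi-nested fusAF2/tufBR1, and add a TaiI digest for all samples, before comparing hosts. Start from the original extracts, and include the two missing bindweeds and anything with a very weak band.

The routine assay can drop around half of infected taproots, so your apparent match leaves out much of the crop's infection. The alternative primers may bring back most of those roots. That expectation has a narrow evidence base, so note how many of yours each assay types.

The match itself could also be false. HpaII gives tuf-d a tuf-b pattern, and tuf-d can be the main type in beet. Incubate one portion of each amplicon with HpaII at 37°C and another with TaiI at 65°C. Run both on 8% polyacrylamide with tuf-a, tuf-b and tuf-d standards amplified the same way.

Then confirm representatives by sequencing and compare combined tuf and stamp genotypes between hosts, keeping double failures as partial genotypes. Shared genotypes would make bindweed a plausible reservoir, though they would not prove transmission.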